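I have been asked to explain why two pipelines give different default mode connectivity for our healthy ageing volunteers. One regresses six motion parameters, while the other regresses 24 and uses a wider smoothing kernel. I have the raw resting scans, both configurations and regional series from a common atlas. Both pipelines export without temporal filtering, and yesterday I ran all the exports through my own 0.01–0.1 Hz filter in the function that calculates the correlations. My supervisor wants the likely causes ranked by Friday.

Can I work from the documented differences? That goes wrong when someone else supplies files whose label promises a step that never happened. ABIDE's NIAK series are like that, with the same contents under "filtered" and "unfiltered". With such a download, I would subtract the variants, look at spectra and see how much of the gap remained under a common filter.

Here, though, I filtered both sets myself with the same code. The gap I am looking at already has matched filtering, so I can go straight to the configurations.

I will rerun the first pipeline with 24 motion parameters and nothing else changed. Then I will restore the six parameters and widen only the kernel. For each run, I will take z = arctanh(r), average over default mode edges and calculate each volunteer's difference from the second pipeline. The atlas stays fixed.

Whichever change closes more of the mean gap goes first in Friday's ranking. A final run with both changes will show whether anything remains unexplained.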